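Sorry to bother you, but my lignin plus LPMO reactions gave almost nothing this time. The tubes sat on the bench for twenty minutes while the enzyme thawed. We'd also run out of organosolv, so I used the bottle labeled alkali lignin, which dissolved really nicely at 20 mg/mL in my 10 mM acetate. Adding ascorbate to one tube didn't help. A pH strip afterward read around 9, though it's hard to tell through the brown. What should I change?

Fix the pH first. Water-soluble alkali lignin is often strongly basic, and 20 mg/mL can easily overwhelm 10 mM acetate. That fits the easy dissolving, the strip and the failed ascorbate rescue. The twenty minutes is unlikely to matter.

Adjust the lignin stock to your usual pH with HCl, using a meter, and expect that some may precipitate. Use 50 to 100 mM buffer, and recheck the complete mixture before adding fresh enzyme.

Run a lignin-free control with 1 mM ascorbate alongside. If only that works, this lignin is probably interfering, so try 1 to 5 mg/mL. If both fail, suspect the enzyme stock. For comparison with your earlier results, reorder organosolv, since the two lignins differ in reducing power.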